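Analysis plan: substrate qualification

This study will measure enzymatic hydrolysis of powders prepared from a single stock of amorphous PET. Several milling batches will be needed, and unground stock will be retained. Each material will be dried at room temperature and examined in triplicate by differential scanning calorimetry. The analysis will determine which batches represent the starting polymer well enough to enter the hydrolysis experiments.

Qualification will rest on the mobile and rigid amorphous fractions (MAF and RAF) alongside crystallinity (Xc). A criterion based solely on Xc would admit batches in which grinding had made amorphous material rigid and less degradable.

We will analyze first heatings with calibrated heat capacity. The glass-transition step, ΔCp, will be the midpoint separation of the extrapolated baselines (W/g) divided by the heating rate (K/s). Where relaxation or cold crystallization interferes, we will use the reversing signal of a modulated scan.

Because the step arises from mobile material alone, MAF will equal ΔCp/(0.405 J/(g·K)). Xc will equal (melting enthalpy − |cold-crystallization enthalpy|)/(140 J/g), and RAF will equal 1 − Xc − MAF.

Batches must lie within five percentage points of unground stock for MAF and RAF, and three for Xc. Any MAF loss with RAF gain beyond measurement uncertainty will mean exclusion.

These limits are provisional, and whole-particle measurements may overlook surface damage. We will refine them from replicate variation and test whether product release tracks MAF in identically sieved pre-frozen and uncooled powders.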